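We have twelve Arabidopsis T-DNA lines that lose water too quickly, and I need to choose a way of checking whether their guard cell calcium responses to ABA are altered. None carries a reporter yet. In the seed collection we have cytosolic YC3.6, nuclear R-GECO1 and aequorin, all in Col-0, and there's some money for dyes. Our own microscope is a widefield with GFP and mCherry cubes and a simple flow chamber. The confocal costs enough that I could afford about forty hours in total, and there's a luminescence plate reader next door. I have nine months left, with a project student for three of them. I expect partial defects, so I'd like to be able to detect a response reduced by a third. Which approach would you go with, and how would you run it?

I would cross nuclear R-GECO1 into the lines and image on your widefield. It suits the mCherry cube, gives large signals and makes automatic scoring easy. YC3.6 needs CFP/YFP optics, whole-seedling aequorin cannot isolate guard cells, and dyes load too unevenly for partial defects.

Check that the mutants are Col-0 and cross all twelve now. Allow about five months to reach imageable, genotyped F2 plants and seven for F3. Meanwhile, have the student measure stomatal density and ABA-induced closure, then prioritise the three or four lines with clear closure defects. Keep wild-type siblings as controls, and check leaf fluorescence because T-DNA lines can silence reporters.

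Start with homozygous mutant F2 plants of similar brightness. Rest peels for two to three hours in the light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Then perfuse with the same buffer without added CaCl₂, because even 20 µM can drive nuclear fluctuations that could hide a partial defect. Image every five seconds for five minutes of baseline and thirty in 10 µM ABA in that buffer, including solvent controls. Finish with 10 mM calcium to check responsiveness.

Compare integrated ΔF/F per plant. With 25% variation between plants, about ten per genotype gives 80% power for a one-third reduction, or nearer fifteen allowing for several comparisons. Pilot the parent line now to check that variation. The buffer effect may differ between setups, so also compare full-length mock recordings with and without CaCl₂, and confirm that cells still respond to ABA without it.

Nuclear signals can miss cytosolic differences, so make YC3.6 crosses too and save the confocal hours for confirming your best two.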